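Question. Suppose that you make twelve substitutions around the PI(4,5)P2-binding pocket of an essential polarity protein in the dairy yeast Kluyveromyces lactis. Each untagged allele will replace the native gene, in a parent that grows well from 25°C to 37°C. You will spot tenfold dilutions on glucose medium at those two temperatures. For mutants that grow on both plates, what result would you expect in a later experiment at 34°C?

Model answer. One might fear that heat will harm the host itself, but the parent tolerates the whole range.

The difficulty lies in interpolating along a variable that has more than one effect. If raising it both aggravates a defect and brings on something that relieves the defect, performance can dip and then recover.

Warming may loosen these proteins' grip on the membrane while giving them more lipid to hold. In Saccharomyces cerevisiae, certain mutations near Boi1's lipid pocket prevent growth at 35°C but allow it at 37°C, perhaps because PI(4,5)P2 rises with heat. For K. lactis this is only a suspicion, but it means that a conditional mutant could be mistaken for a fully functional one.

Growth at 34°C is thus plausible, but two passing endpoints do not establish it. Record such strains as "grows at 25°C and 37°C; intermediate temperatures untested". To settle the matter, include 30, 34 and 35°C in the first spotting of all twelve, beside the parent and in checked incubators. Repeat any dip, and base the later experiment on the 34°C plate itself.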